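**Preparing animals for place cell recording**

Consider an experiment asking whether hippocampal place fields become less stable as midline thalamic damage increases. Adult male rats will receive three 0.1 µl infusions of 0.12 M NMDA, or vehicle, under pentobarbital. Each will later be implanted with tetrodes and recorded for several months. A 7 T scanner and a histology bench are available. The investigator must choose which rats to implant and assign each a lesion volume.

Waiting for histology risks months of recording from a rat whose infusion failed. Screen early by MRI, and measure the final lesion with the neuronal marker NeuN.

1. Check both methods locally, because laboratories differ in what they find. Scan the first few NMDA and vehicle rats at one and 24 hours, which will reveal the signal if it develops later in your setup. Trace adjacent NeuN and cresyl violet sections blind, and test your scan cutoff in new rats.

2. Scan study animals one hour after surgery. A workable T2-weighted sequence is turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. NMDA produces a bright region, whereas vehicle leaves only a trace.

3. Outline that region and multiply the summed areas by slice spacing. If the rough guides for this dose hold in your hands, successes will measure about 6 mm³ or more and failures under 2.5 mm³. Treat little or no signal as probable failure.

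4. Keep scan volumes out of the place field analysis. They reflect transient oedema and average about five times final size, varying too much for a single correction.

5. After recording, incubate blocked 40 µm sections in mouse anti-NeuN (1:2000, 18 hours, room temperature), then biotinylated secondary antibody (1:500, one hour), and detect with peroxidase.

6. Outline the NeuN-free zone on every fourth section and multiply the summed areas by 0.16 mm. Sample more densely if the coefficient of error exceeds 7%.

The choice of stain matters greatly. Low-magnification cresyl violet gives about half the NeuN volume and reads smaller after months. If stained glia obscure the border, it is missing damage; if surviving neurons lose their antigen, NeuN is overstating it. Confirm neuronal loss at high magnification wherever they disagree.

Implant the rats that pass the screen, and relate field stability to NeuN volume.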